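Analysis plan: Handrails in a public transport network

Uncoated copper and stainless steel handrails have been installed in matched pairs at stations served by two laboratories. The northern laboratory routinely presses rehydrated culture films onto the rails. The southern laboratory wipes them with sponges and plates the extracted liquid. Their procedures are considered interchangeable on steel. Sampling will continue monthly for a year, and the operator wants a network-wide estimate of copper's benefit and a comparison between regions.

The conventional analysis would merge both laboratories' counts on the strength of their agreement on steel, but that agreement does not extend to copper. There, direct contact can yield 100–1,000 times more colonies than wiping and extraction, probably because injured cells recover on gel but die during processing. Merging could make southern copper appear far more effective purely through sampling. We will proceed as follows.

1. Film counts will be the primary outcome, because the operator's concern is recoverable bacteria. Sponge counts will be secondary, as they are closer to standard efficacy tests. The two will never be pooled.
2. Both laboratories will use both techniques on separate, equal areas of each rail. Time since cleaning, exposure to passengers, medium and incubation will be matched.
3. All sponge liquid will be cultured, and both sampling areas will be enlarged if blanks are frequent. Zeros will be recorded as below detection. Gaps calculated with the detection limit in place of sponge zeros will be labelled lower bounds.
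4. For each material, we will calculate G = mean log10(film count) − mean log10(sponge count). The copper-specific effect will be G(copper) − G(steel), estimated separately for each copper product before any conversion.
5. Efficacy will be mean log10(steel count) − mean log10(copper count) within each technique. Regional comparisons will use the same technique on both sides.
6. A large G on steel will prompt a review of collection practice. Some extracts will be divided between film and agar to check for a medium effect. Any ATP or live/dead staining data will count only as supporting evidence.

The expected gap rests on short, wet laboratory exposures of very few strains, and revival has not been demonstrated directly. Rails carrying spores, copper-tolerant organisms or newly deposited cells may show less, so our own G will govern interpretation. We will not claim that either technique better predicts transfer to hands, since this is unknown.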